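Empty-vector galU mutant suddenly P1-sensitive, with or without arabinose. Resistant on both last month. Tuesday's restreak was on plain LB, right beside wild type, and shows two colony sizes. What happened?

Most likely wild type got into your mutant on Tuesday's plate. Plain LB wouldn't hold it back, and a mixture explains both the two colony sizes and P1 sensitivity that ignores arabinose. Losing the empty vector wouldn't do this, because the resistance comes from the mutant's truncated LPS core.

Go back to the frozen stock and streak it on its own plate with the vector's antibiotic. Meanwhile, patch four to six colonies of each size from Tuesday's plate onto antibiotic LB and MacConkey galactose (made from lactose-free base), with controls. Provided your parent is Gal-positive and plasmid-free, contaminants will be antibiotic-sensitive and red, while the true mutant will be resistant and pale, and may grow poorly on galactose. I'd expect the large colonies to be wild type, but don't trust size alone. For a deletion or insertion allele, colony PCR with primers flanking galU gives you a same-day answer.

If the P1-sensitive colonies are antibiotic-resistant, check for a mix-up with another plasmid-carrying strain. Leaky expression in the complemented strain can be enough to restore sensitivity without arabinose, and PCR across the vector's cloning site will reveal the insert. Reversion is worth considering mainly if your allele is a point mutation, in which case sequence galU. Either way, the fix is to restart from a verified stock.

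Retest two or three fresh colonies, grown with antibiotic, by spotting tenfold P1 dilutions on lawns with 5 mM calcium chloride, with and without arabinose. Include wild type and the complemented strain, and look for individual plaques, since concentrated lysate can clear a spot without productive infection.

If the freezer stock is mixed too, purify a resistant colony through two streaks, confirm its genotype and refreeze it, or retransform the original mutant with empty vector. Repeat anything you started from Tuesday's plate, but last month's results should still stand.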